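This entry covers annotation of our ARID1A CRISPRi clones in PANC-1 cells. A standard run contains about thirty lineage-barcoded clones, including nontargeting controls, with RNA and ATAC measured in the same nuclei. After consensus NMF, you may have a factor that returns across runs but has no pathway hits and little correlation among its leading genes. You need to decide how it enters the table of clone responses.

Keep the factor until you have tested it. Cells derepressing different genes can load on one factor, so deleting it may understate heterogeneity, while naming a state may invent uniformity. Step 5 carries the most weight.

1. Factorize knockdown and control clones together, scaling each cell's usages to total one. Check for a rise with knockdown and a separate baseline factor, because ordinary identity can also lack enrichment.

2. Select each factor's top 20 genes and top 5% of cells with nonzero usage. In 200 samples of up to 100 cells, compute median pairwise Pearson correlations between cells and between genes. Interferon shows what coherence looks like.

3. Recompute gene correlations in equally sampled usage bins. Incoherence even in the highest bin argues against a program diluted by inactive cells.

4. For clones of 20 or more cells, measure median distance to the centroid in 30 principal components. Its Spearman correlation with median usage shows whether usage tracks dispersion.

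5. Build a null, because NMF finds factors even in noise. Shuffle each of 1,500 variable genes and the candidate's top 50 independently across cells. Refit at the same rank for 30 shuffles, scoring each null factor's cell similarity and correlation with observed dispersion. Test for low similarity and high correlation with P = (1 + null values at least as extreme)/(1 + null factors).

6. Correlate all factors' clone-level usages with median ATAC peak entropy across cells at well-detected regulatory peaks. A positive association specific to the candidate provides independent support.

7. Repeat at matched depth and within knockdowns, since shuffling does not remove these confounders.

8. Judge replication by these properties, because genes can change. Some lines may lack the pattern entirely.

9. Enter "signature-poor axis of transcriptional variability" if the tests agree, "technical" if it tracks quality, and "unresolved" otherwise. The first label describes heterogeneous cells and makes no claim about adaptation.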